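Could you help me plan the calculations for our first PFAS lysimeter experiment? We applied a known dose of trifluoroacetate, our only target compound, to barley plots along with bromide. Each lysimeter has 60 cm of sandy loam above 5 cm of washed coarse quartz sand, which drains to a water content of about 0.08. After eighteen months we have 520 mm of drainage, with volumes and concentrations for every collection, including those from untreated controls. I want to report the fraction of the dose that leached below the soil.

Sum concentration times volume over all collections for each lysimeter. For your compound, that total is a sound measure of what left the soil.

A drained sand bed would concern me if you were measuring PFOS or something similarly surface-active. Such compounds accumulate at air-water interfaces, and a bed like yours could delay PFOS by very roughly 300 mm of drainage. Trifluoroacetate has negligible affinity for those interfaces and moves through quartz essentially with the water. Its delay is just thickness times water content, or 50 mm × 0.08 = 4 mm, which is under 1% of your drainage.

Finish the analysis in the ordinary way.

1. Subtract the mass collected from the untreated controls, since rain carries trifluoroacetate.
2. Divide the net mass by the applied dose, and report the mean and spread across lysimeters.
3. Plot cumulative recovery against drainage alongside bromide. If recovery is still rising, describe it as leaching to date.
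4. Analyse the soil and barley if you want to account for the remainder.

Your sand bed can stay, and it needs no retention correction.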